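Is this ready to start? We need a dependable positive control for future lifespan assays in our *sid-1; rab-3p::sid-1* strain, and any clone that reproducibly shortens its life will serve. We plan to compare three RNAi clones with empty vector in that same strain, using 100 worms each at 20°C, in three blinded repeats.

One might fear that the transgene itself changes lifespan, but every group carries it.

Your plan resembles those that trust a promoter's specificity into old age. Since *rab-3* transgenes can express in intestine from about adult day 5, knockdown may well reach the gut in your worms too. That misleads when an effect from neurons, intestine or both is assigned to neurons alone.

You are asking only whether a clone reliably shortens this strain's life, and the answer is the same wherever it acts. Run the plan as written. Compare each survival curve with its concurrent empty-vector control, choose the clone with the most consistent effect, and record it as a positive control for lifespan shortening in this strain.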